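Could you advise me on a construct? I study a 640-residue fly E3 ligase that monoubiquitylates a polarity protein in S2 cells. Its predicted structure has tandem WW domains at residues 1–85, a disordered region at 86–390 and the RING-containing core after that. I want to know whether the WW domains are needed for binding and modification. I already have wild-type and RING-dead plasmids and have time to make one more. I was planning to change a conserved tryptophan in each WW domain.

Use your one construct to express residues 86–640, with the same tag as wild type. Tryptophan substitutions can disrupt the folds, and broken domains may inhibit a ligase that would function in their absence. Do not trim to the core either, because residues 86–390 may contribute to substrate binding. Either choice could make dispensable domains look essential.

Transfect the deletion alongside wild type, RING-dead and empty vector, adjusting DNA until ligase levels match. Assess binding by co-immunoprecipitation. In a separate sample, pull down tagged ubiquitin under denaturing conditions and probe for the polarity protein. The two negative controls reveal what endogenous ligases contribute.

If binding and monoubiquitylation remain, you can say that the WW domains are not required for this substrate at these expression levels. A loss is less informative, so check self-ubiquitylation and plan another boundary before claiming necessity.

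Evidence on how often point mutants mislead this way is thin. When time allows, run your double mutant beside the deletion. If only the deletion works, trust it on whether the domains are needed.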